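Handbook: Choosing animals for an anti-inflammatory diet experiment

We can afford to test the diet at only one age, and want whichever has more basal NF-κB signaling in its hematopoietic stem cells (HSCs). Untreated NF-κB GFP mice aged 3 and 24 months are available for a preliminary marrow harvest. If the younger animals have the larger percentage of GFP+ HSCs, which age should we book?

1. Hold the booking, because GFP could select the wrong group. In one NF-κB GFP line, aging lowers the positive share of HSCs even though separately measured endogenous indicators go up.
2. Measure several such indicators in fresh marrow, since the choice rests on them. Use Il6 mRNA and surface IL-6R and TLR4 in HSCs, plus phospho-p65 in the wider stem and progenitor (LSK) pool. Weigh them jointly, because Il6 and the receptors have other regulators and the pool's makeup shifts with age.
3. Note the GFP+ percentage while sorting total HSCs at each age, then assay several NF-κB targets, including Il6, in those cells. Opposing trends would disqualify the percentage as a sole guide.
4. Keep stimulation and colony replating assays for describing the reporter. Neither explains a falling percentage, because progenitors can mask an HSC defect in stimulated LSK cultures, and colonies do not reveal what cells do in the mouse.
5. Book the age with the higher signaling on the combined endogenous evidence.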